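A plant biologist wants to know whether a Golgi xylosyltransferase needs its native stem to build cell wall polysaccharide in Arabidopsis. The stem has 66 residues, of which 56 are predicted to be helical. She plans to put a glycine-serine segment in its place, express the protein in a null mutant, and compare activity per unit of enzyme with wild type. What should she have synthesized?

The stem is mostly helix, which spans 1.5 Å per residue against an extended chain's 3.5 Å. A 66-residue linker therefore changes reach along with sequence, and either could lower activity. Equating maximum reach gives (1.5 × 56 ÷ 3.5) + 10 = 34 residues. Flexible chains coil and this estimate is unvalidated, so she should test roughly 4, 34 and 66 residues. Because a linker can fail from being too short or too long, the best performer decides: one full rescue shows that activity does not require the native sequence under those conditions.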